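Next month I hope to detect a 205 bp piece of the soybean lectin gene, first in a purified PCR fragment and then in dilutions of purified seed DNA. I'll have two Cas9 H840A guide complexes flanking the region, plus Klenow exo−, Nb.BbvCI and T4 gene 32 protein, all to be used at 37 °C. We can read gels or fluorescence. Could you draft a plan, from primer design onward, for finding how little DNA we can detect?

The choice that decides whether this works is how far each primer reaches beyond the flap that Cas9 exposes. If that 3′ overhang is weak or missing, you get no exponential amplification, even with a high overall primer Tm. Klenow probably stops at the opposite Cas9, so that the first copies offer the other primer only its overhang to pair with.

1. Mark the exposed non-target flap at each guide site and the duplex lying between the sites.
2. Begin each primer with a 5′ tail carrying the Nb.BbvCI nicking site. Follow it with a segment complementary to the flap. A Tm of roughly 40–56 °C can work for this segment.
3. Continue along the same target strand into the duplex to form the overhang. Allow an estimated 15–25 bases, according to GC content.
4. Paste the overhang alone into a Tm calculator. Add bases until the prediction is above 50 °C. Do this for both primers before ordering either.
5. Prepare tenfold dilutions of each template, along with controls lacking Cas9 and controls lacking template.
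6. Preincubate the DNA with the guide-loaded nickases for 15 minutes.
7. Add Klenow exo−, Nb.BbvCI, dNTPs and the primers, each primer at a final 50 nM. Bring gene 32 protein to 2 µM for the PCR fragment or 8 µM for seed DNA. Hold at 37 °C for 90 minutes.
8. Check product size on a gel. Expect more short non-specific products toward the dilute end, even with well-designed primers.
9. For the sensitive readout, add biotin-labeled and Cy5-labeled peptide nucleic acid probes against the middle of the amplicon, at about 100 nM each. Choose these by the Tm of their whole binding sequence. Pull down on streptavidin magnetic beads, wash and read fluorescence. This detects about tenfold less target than a gel.
10. Report as your limit the lowest input whose replicates consistently read above both controls.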